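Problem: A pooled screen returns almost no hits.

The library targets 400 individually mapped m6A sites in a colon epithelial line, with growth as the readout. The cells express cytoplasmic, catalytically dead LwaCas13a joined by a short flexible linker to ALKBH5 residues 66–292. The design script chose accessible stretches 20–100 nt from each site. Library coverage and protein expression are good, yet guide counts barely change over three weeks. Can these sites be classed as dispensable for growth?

Rebuild the library so that every targeting spacer pairs across its methylated adenosine. The present screen cannot show that the sites are dispensable, because they probably kept their methyl groups.

Leaving the base exposed seems sensible, since ALKBH5 prefers single-stranded RNA, and some other Cas13 editors do act at a distance. This short-linked catalytic domain, however, works with overlapping guides and can fail with a gap of just 3 nt.

1. Number each methylated adenosine 0, take the 28 nt from −14 to +13, check that the window is unique, and use its reverse complement as the spacer.
2. Add one or two shifted windows that still contain 0, since the best position is unknown.
3. Retain some old guides as likely negative controls, and include non-targeting guides.
4. Retest hits with the inactive H204A fusion, because guide binding alone could block a reader protein.

The narrow reach is directly supported at only one site. Before ordering, check old and new guides on a few targets with SELECT, a site-specific elongation and ligation qPCR assay. Expect only partial removal.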